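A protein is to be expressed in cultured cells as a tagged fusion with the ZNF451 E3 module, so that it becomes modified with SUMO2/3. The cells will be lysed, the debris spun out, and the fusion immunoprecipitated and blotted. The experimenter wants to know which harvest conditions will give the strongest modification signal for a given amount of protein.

Let F be the amount of fusion recovered and m its average SUMO2/3 load. The SUMO2/3 signal S scales with F × m, and the tag signal T scales with F. Therefore R = S/T tracks m.

That load reflects attachment, removal by SUMO proteases, degradation and extraction. Adding MG132 to preserve conjugates assumes that only degradation changes. Yet for the p53 fusion from cleared HEK293 lysates, 20 µM for 4 hours lowers S without significantly altering total fusion. Free SUMO2/3 falls too, which might slow attachment.

The net effect differs between laboratories and is not established for other substrates or conditions, so measure it on one blot:

Q = R with MG132 ÷ R with vehicle.

Clearing a standard lysate removes any insoluble conjugates, so a low Q could also reflect extraction. Determine Q again with hot SDS lysis to test that.

The decision follows. If Q exceeds 1, keep MG132. If Q is below 1 only with standard lysis, adopt hot SDS. If it is below 1 with both, or indistinguishable from 1, omit the drug.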